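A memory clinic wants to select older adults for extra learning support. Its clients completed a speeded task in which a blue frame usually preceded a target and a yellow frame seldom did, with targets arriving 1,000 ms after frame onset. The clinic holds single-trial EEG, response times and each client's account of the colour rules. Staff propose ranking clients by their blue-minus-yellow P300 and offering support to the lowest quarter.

**1. Why might this ranking select the wrong people?**

The enhancement appears to arise when someone uses the cue to get ready. A client who understands the colours but prefers to wait for the target could therefore score as low as one who learned nothing.

**2. What should staff calculate before ranking anyone?**

They should attach each correctly detected target's response time (RT) to its cue, separating early from late blocks and aware from unaware clients. They then measure mean parieto-occipital P300 at 300–600 ms and the central contingent negative variation, which marks preparation, at 600–900 ms.

Two contrasts matter most. For the first, each yellow trial is paired with the same client's unused blue trial of similar RT, taking the candidate closest in time. The matched effect is mean(blue − yellow), calculated at tolerances of 5, 10 and 15 ms. For the second, each client's blue trials are divided into RT thirds, and the fastest are paired with the slowest. The speed effect is mean(fast − slow).

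Both are compared with the unmatched difference, using confidence intervals from resampling clients. Cluster-based permutation tests cover other times and electrodes. Staff should inspect leftover RT differences and who supplies the pairs, since matching needs overlapping RTs and favours clients who ignore colour. Any analysis with cross-client pairs is repeated without them. A similar speed effect in unaware clients would suggest general alertness.

**3. How should the outcome affect selection?**

If the matched effect disappears while the speed effect resembles the original, the ranking reflects cue use. Staff should then judge learning from reports or forced-choice answers. A matched effect at every tolerance supports sensitivity beyond speed, but scarce yellow-cued targets may still make individual ranks unreliable.

Research is limited and conflicting, so the clinic must check its own data. These contrasts neither establish causation nor exclude a small knowledge signal.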